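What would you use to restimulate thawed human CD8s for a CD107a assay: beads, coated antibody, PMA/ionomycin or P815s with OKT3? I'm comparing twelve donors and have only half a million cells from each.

I'd use P815s with OKT3. They present the antibody on Fc receptors, so you get a real synapse and strong CD3-driven degranulation regardless of HLA type.

1. Rest the thawed cells overnight and recount, allowing for losing up to half.
2. Dye-label the P815s and coat them with 1 µg/mL OKT3 for 20 minutes.
3. Mix 50,000 CD8s with 50,000 P815s in 200 µL in round-bottom wells. Run duplicates with and without OKT3, plus one PMA/ionomycin well (50 ng/mL and 1 µg/mL), for 250,000 cells per donor.
4. Include anti-CD107a from the start, spin briefly and incubate for four hours, adding 2 µM monensin after the first hour.
5. Stain for viability, CD8, CD45RA and CCR7, and subtract each donor's background.

The subset markers matter because naive cells barely degranulate, so differences between donors can simply reflect how many memory cells they have. Pilot it on spare cells, and include the same reference donor in every run.

If you don't have P815s growing, plates coated with 5 µg/mL OKT3 are the best alternative and are easy to standardise. Beads are better suited to expansion and tend to give weaker degranulation. PMA/ionomycin bypasses the receptor, so use it as the main stimulus only if you're asking about the downstream machinery.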